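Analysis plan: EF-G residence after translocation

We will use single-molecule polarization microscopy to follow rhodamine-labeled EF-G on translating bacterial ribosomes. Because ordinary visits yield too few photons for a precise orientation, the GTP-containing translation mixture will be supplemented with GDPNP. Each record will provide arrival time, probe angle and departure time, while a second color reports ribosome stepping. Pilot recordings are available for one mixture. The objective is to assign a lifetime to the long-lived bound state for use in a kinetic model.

One mixture cannot establish an intrinsic lifetime, because bound EF-G apparently escapes by replacing GDPNP with GTP. This exchange is inferred from kinetics only.

We will therefore record 0%, 10%, 35% and 75% analog at fixed total nucleotide. Step-to-departure times will be fitted by maximum likelihood to two exponentials, allowing for bleaching and censoring, with no slow parameters shared between conditions. A growing slow fraction with unchanged lifetime will justify one rate constant. If continuously fluorescent events also lengthen, potentially severalfold, the model will include exchange, and each lifetime will carry its nucleotide ratio.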